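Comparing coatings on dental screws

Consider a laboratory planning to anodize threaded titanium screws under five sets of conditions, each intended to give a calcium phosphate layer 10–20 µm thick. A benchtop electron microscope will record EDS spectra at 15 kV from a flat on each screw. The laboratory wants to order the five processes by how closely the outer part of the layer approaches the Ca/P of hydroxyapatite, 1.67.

This ordering should be made on polished cross-sections. An anodized layer viewed from outside can give a ratio several tenths above its section value, so a mostly hydroxyapatite layer may lose to one with none detectable. The effect is known for grade 4 titanium anodized in orange-juice electrolytes and examined at 12 kV. With other baths or voltages, it is something to check for.

Record exterior spectra from several areas, and X-ray diffraction patterns, while the screws are whole. Then embed them in conductive epoxy, cut through the flats, and polish. At the same beam voltage, run three line scans across each layer, with three points per micrometer. Divide atomic percent calcium by atomic percent phosphorus over the outermost 2 µm, and report both views.

Include every process that appears too rich in calcium, since agreement for one does not clear another. A disagreement reveals the mismatch without explaining it. Where the views agree within scatter, exterior spectra will serve for that process thereafter. Otherwise, continue sectioning, and let diffraction decide whether hydroxyapatite is present.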